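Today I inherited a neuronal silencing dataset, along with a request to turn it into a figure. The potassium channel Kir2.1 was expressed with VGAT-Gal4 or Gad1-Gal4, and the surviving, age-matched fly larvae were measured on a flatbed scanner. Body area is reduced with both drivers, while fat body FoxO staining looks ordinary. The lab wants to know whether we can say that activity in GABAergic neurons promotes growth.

I should silence the insulin-producing cells (IPCs) separately, and spare them in the VGAT-Gal4 cross, before making that claim. Kir2.1 acts wherever Gal4 puts it. Our standard drivers reach different sets of larval neurons, only some of which contain GABA, and VGAT-Gal4 alone reaches the IPCs. Since those regulate growth, similar scans might reflect different silenced cells. Can FoxO reassure me? It cannot, because IPCs may also alter size through routes other than insulin.

So I will cross Ilp2-Gal4 to UAS-Kir2.1 and build larvae carrying VGAT-Gal4, UAS-Kir2.1, Ilp2-LexA and LexAop-Gal80. I will scan males and females separately, alongside unprotected larvae and matched controls. If sparing IPCs restores body area, they are implicated. Partial restoration suggests several sites, and an unchanged deficit sends me elsewhere.

I am borrowing this logic from knockdown of a single gene, so I will check the patterns with a reporter, stain for Ilp2 and GABA, and confirm that protected IPCs go dark. The figure will carry driver names until an intersectional experiment implicates the GABA-positive subset.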